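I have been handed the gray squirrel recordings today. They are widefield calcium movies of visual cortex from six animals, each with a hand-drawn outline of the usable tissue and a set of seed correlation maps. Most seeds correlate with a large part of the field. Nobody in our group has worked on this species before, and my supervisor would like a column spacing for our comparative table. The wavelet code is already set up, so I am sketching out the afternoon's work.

The code will give me a number even if squirrels have no columns. A broadly correlated map cut to an outline is a plateau, and the wavelets can fit its edges. Similar outlines would even make the animals agree.

So I will fill each squirrel's outline with a constant correlation, rerun the identical fit, and compare real and uniform estimates with a paired test. A spacing enters the table only if they differ and I can see repeating patches. Otherwise I will write "not established," which leaves open whether columns exist.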